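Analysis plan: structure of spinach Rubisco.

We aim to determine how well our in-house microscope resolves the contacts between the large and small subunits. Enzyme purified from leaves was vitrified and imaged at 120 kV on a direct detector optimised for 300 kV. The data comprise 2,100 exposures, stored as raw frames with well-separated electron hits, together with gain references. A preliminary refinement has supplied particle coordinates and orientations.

Every electron event covering N ≥ 5 pixels will be recorded as 1/N in each of those pixels, and only smaller events will be reduced to sub-pixel centroids. Events will be defined as connected pixels above threshold in gain-corrected frames.

At this voltage, roughly a quarter of events may be large. Their centroids are displaced by weak outlying charge, attributed to backscattering, and locate the electron less well than their brightest pixels do. Uniform spreading improves on both by damping the high-frequency noise these electrons contribute.

Because this ranking is established for only one detector model, we will verify it. Each size class will be reconstructed with matched event counts, particles and orientations. The cutoff will move to wherever the half-map Fourier shell correlation (FSC) worsens abruptly, and all three rules will be compared above it.

Using all events and fixed orientations, we will report the signal-to-noise ratio, 2FSC/(1 − FSC), relative to centroid-only counting. Subunit contacts will be assessed after complete reprocessing, beginning with motion correction.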